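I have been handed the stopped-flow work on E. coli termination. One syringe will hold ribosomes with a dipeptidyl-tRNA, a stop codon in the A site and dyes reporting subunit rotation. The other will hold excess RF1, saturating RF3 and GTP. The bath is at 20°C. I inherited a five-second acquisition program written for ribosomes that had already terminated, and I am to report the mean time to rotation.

Five seconds will not do. My complexes are terminating for the first time, so they face a slow activation that previously terminated ribosomes have behind them, however much RF3 I supply. The old timing plus half a second for release could be tenfold low. I should expect roughly 30 s, although at 30°C it would be about 1 s. I will collect several minutes per shot, verify the cell temperature, and fit the slow phase. Since these figures are only guides, I will also measure release separately to confirm that it finishes early.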